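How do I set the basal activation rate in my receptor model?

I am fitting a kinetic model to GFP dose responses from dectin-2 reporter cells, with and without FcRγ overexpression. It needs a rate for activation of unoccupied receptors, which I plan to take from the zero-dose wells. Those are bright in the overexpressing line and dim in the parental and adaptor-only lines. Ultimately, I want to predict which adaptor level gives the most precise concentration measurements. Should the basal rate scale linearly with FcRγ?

Those receptors are probably partly occupied by the culture's own glycans, so your fit would overestimate spontaneous activation. Evidence across lines is sparse, so check yours. Culture for 48 hours in 25 mM mannose, 25 mM galactose or plain medium, then measure after a 16-hour mock stimulation. If only mannose lowers GFP, while sparing an unrelated pathway, add an endogenous ligand term. Treat the residual as an upper bound on spontaneous activity. Then select adaptor levels by how much information single-cell GFP carries about dose, which can fall even as brightness rises and EC50 drops.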